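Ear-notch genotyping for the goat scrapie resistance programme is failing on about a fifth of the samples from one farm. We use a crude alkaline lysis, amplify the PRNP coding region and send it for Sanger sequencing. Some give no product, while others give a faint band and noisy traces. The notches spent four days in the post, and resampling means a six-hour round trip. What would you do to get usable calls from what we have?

I'd dilute the lysates first, then purify DNA from whatever still fails. Inhibitors in crude lysate are the likeliest cause, followed by DNA degradation in the post.

Try a few failures neat, at 1:5 and at 1:20, alongside a good sample and a blank. Also spike good DNA into each failed lysate. If that fails too, you have inhibition, and if it amplifies, suspect scarce or degraded template.

- For inhibition, check the neutralisation step and use an inhibitor-tolerant polymerase with about 0.4 mg/mL BSA.
- For low yield, trim hair and dirt from the remaining notch, digest overnight with proteinase K at 56°C, column purify and elute in 30 to 50 µL. If no tissue remains, clean up the lysate.
- For degradation, use amplicons of about 200 to 300 bp and 35 to 40 cycles, covering your programme's codons, usually 146 and 222. Short allelic discrimination assays are a good fallback.

Sequence clean bands in both directions. Poor template can lose one allele and make a heterozygote look homozygous, so confirm rescued calls with two independent PCRs.

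If only this farm's homebred relatives keep failing despite good DNA, try different primers in case of a binding site variant. For any left unresolved, ask the farm's vet to post EDTA blood, and supply preservative tubes next time.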